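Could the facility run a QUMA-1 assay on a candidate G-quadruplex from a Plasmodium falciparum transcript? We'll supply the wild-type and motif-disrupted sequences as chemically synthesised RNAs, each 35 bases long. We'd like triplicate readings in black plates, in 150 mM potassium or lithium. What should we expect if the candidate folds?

Taking a probe into a new system can expose it to unintended targets, whose signal is then misattributed. The T cell tool OX40-Cre, for instance, also deletes genes in epidermis. Likewise, much QUMA-1 fluorescence in fixed P. falciparum is nuclear and DNase-sensitive, so whole-parasite intensity overstates RNA and needs nuclease controls.

For that to happen, DNA must be present to bind the dye. Your samples are synthetic RNA, with neither a genome nor a template, so we can run them as requested. We'll anneal equal concentrations and subtract dye-only blanks. If the candidate folds, expect the wild type in potassium to be brightest, with weaker fluorescence in lithium and from the disrupted sequence. You can attribute that difference to the RNA.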